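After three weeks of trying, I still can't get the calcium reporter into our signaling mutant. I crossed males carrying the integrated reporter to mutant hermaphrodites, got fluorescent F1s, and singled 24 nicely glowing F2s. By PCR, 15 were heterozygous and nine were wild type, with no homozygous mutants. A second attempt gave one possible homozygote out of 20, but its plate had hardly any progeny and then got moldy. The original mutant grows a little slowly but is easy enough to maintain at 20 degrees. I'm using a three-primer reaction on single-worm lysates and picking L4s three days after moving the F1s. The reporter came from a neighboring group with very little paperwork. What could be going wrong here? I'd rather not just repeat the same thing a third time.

The reporter is probably integrated on the same chromosome as your gene. Picking glowing F2s would then select against mutant homozygotes, giving about two heterozygotes per wild type, close to your 15 and nine. Without linkage, you'd expect about 11 homozygotes among 44. You'd get the same skew if the reporter's promoter needs your gene, leaving homozygotes too dim to be picked. For example, gcy-8 reporters are dim in tax-2 nulls.

The quickest test is to genotype a dozen nonfluorescent F2s and a dozen faint ones, alongside known mutant, heterozygous and wild-type controls. If the faint ones are often homozygous mutant, keep them and image with longer exposures, matched in your controls. Otherwise, if nearly all the dark ones are homozygous mutant, it's linkage. If only about a quarter are, suspect that the glowing homozygotes are slow or sick. Picking L4s on day three favors fast growers, so use a short timed egg lay and also pick the stragglers on days four and five. If your known mutant reads as heterozygous, run the primer pairs separately.

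With linkage, you need a recombinant. Single 50 to 100 of the brightest offspring of double heterozygotes, find plates where every worm glows, and PCR those for the mutant allele. Any carrier should yield homozygous mutants with the reporter in a quarter of its progeny. Also try rescuing your moldy candidate by moving survivors to clean plates, since it may be that recombinant.

If no recombinants appear, or the combination proves sickly, use an insertion on another chromosome or inject the reporter plasmid directly into the mutant. Ask the neighbors which promoter drives theirs and whether it was ever mapped or outcrossed.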